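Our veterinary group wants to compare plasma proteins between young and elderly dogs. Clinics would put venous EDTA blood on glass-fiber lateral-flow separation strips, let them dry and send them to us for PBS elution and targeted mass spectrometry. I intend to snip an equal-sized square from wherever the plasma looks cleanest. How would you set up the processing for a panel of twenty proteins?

Choose the piece by its distance from the red cells, since clean-looking areas need not be equivalent. With healthy human venous blood on one strip design, the first 5 mm of plasma releases nearly twice the protein per area of the next 15 mm. A wandering square could therefore pass for a difference between dogs. The human distances may not carry over, so locate your cut first.

1. Load three strips from one dog's draw, using the clinics' volume and storage time.
2. Slice the plasma zones into consecutive 5 mm sections and elute in equal volumes.
3. Compare total protein per area before any normalization.
4. If the band beside the red cells is high, exclude it and begin every cut where recovery levels off. The human window, 5 to 20 mm, is your starting candidate.

Then multiply each response by the mean total protein across strips divided by that strip's total. This more than halves replicate variation for well-measured human proteins and is the first correction to try here. It also erases real total-protein differences between dogs, so report the age comparison with both raw and corrected values.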